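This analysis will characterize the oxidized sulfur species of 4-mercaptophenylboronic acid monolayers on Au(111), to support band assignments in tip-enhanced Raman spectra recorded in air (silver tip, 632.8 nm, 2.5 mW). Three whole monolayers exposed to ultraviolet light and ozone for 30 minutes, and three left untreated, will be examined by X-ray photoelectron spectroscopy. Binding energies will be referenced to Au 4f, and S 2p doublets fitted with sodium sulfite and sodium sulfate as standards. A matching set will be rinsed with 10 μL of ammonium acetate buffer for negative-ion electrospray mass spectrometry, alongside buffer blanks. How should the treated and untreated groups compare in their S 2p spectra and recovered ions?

Let's begin with what each instrument senses. S 2p binding energy reports sulfur's chemical state, so gold-bound thiolate and highly oxidized sulfur sit about 6 eV apart. Electrospray sees what dissolves and ionizes, which favours weakly held sulfur oxyanions over anchored thiolate. If oxidation failed, both groups would keep the thiolate doublet and give similar rinses.

Could background imitate oxidation, or could we recover too little? Air ageing oxidizes some thiolate, and sulfate is a common contaminant, but either would have to approach a monolayer's worth to erase the contrast. Our untreated samples and blanks would expose that. A monolayer holds roughly 0.5 nmol per square centimetre, so rinsing that area into 10 μL gives up to about 50 μM, enough even with poor recovery.

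Could ozone make different products from the tip? Thirty minutes is harsh enough to attack the ring and the carbon-boron bond, so we should expect substantial inorganic sulfate and should not count on intact boronobenzenesulfonate. Both routes in air are nevertheless likely to lead towards the same family of sulfur-oxygen groups. This limits how precisely we can assign the Raman bands, especially since sulfonate and sulfate lie close in S 2p, but it does not alter the comparison between our groups.

So we expect untreated layers to show mainly thiolate, with S 2p3/2 near 162 eV and perhaps some unbound thiol near 163.5 eV. Treated layers should lose most or all of that and show oxidized sulfur around 168 to 169 eV, with any sulfite-like component near 166.5 to 167 eV. Their rinses should contain clearly more bisulfate at m/z 97, possibly with sulfite-related ions at 80 and 81 and, if rings survive, aryl sulfonates at 173 or 201. Untreated rinses should be close to the blanks. That would support assigning the Raman bands to oxidized sulfur, without establishing the exact species or proportions under the tip.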